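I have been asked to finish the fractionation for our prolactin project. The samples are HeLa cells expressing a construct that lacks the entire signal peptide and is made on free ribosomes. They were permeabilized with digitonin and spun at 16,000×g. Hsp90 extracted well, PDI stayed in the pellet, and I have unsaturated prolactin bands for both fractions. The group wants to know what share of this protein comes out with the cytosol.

Could some of my supernatant signal be inside membranes? That happens with proteins that enter the ER and leave in transport vesicles, which stay suspended at 16,000×g even when PDI pellets completely. Such cargo would need a 100,000×g spin, an ERGIC-53 blot and a protease accessibility test.

This construct has no signal peptide, though, so it never enters the ER to be packaged. The ordinary reading holds. I will correct both bands for cell equivalents, divide supernatant by supernatant plus pellet, and report that as the share extracted with the cytosol.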